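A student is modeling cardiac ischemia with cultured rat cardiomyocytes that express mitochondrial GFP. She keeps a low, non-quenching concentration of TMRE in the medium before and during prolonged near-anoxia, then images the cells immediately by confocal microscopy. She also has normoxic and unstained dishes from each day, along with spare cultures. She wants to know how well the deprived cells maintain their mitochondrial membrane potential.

**1. Most people would first average TMRE brightness over each cell. Why might that mislead?**

In worm muscle, including wild type, severe hypoxia produces mitochondrial protein aggregates that TMRE stains as puncta. Including them can hide depolarization. Puncta covering a fraction f of the mask at r times the remaining brightness inflate the mean by f(r − 1), so 5% coverage at fourfold brightness would add 15%. Brightness thresholds and maximum projections favor them further. The evidence comes from worms, so she should look for puncta first and skip exclusion if there are none.

**2. If she finds puncta, how should she measure potential?**

She needs unsaturated stacks that resolve spots within mitochondria, such as ten slices at 63×. After subtracting a constant background from the unstained dishes, she should segment mitochondria generously on GFP to retain dim ones.

Next comes the essential step of removing the puncta. She should detect compact spots brighter than the adjoining mitochondrion, tune size, roundness and local contrast against blinded annotations, and lock those settings for both groups. Each spot is then dilated by about one optical resolution width and cut from the mask.

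Her readout is each cell's median remaining intensity in individual in-focus slices, normalized to same-day normoxic controls. The median resists any missed spots. Puncta per field and excluded area fraction are reported separately, with projections used only for counting.

**3. How can she tell whether the correction is sound?**

The actual bias is unmeasured, so she should compare the group difference with and without exclusion and across detector settings. Overlays should show little removed from normoxic cells. An aggregate reporter can reveal whether the detector is catching fragmented but polarized mitochondria. Finally, FCCP should collapse the retained signal. She should note whether puncta persist, since it is unknown whether their staining depends on potential.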